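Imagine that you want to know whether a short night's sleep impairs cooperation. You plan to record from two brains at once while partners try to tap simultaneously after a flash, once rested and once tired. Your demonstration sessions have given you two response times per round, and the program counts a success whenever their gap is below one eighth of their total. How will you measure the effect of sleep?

Most people would compare success rates. But partners who merely race can win, so your sleep effect might just reflect erratic reflexes.

Make racing costly first. For each response time under 1.6 seconds, calculate A = (exp(RT) − 1)/2.5, with RT in seconds. Otherwise, A equals RT. Require the raw gap to fall below (A1 + A2)/8. Tell players that responding quickly makes the game harder, but keep the formula and breakpoint secret.

Labs have had mixed results, so check in your own pilot that pairs who coordinate beat pairs told to race.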